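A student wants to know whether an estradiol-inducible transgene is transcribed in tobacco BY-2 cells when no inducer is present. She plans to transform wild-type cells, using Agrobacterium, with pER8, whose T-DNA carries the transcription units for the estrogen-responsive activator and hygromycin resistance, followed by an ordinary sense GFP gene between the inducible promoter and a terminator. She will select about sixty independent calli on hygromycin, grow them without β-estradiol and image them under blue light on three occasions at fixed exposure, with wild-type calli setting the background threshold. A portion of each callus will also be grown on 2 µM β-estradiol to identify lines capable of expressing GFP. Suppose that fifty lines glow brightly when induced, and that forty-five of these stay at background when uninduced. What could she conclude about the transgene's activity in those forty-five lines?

GFP fluorescence requires an RNA that is not only made but also exported and translated. Ribosomes usually scan from the capped 5′ end, so a long transcript with upstream reading frames, or an antisense transcript, can span GFP without producing protein.

Could such RNA be present here? It is quite plausible. GFP lies just downstream of two constitutively active transcription units, plant terminators are imperfect, and flanking genomic promoters can also read into a T-DNA. Hygromycin selection further favours active insertion sites. The controls cannot exclude this, because wild-type calli only define autofluorescence, and induction only shows that the intended promoter can produce translatable mRNA.

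She can therefore conclude that the forty-five lines are inducible and make no detectable GFP without estradiol, but not that the transgene is untranscribed. To answer that question, she should run strand-specific RT-qPCR for GFP on DNase-treated RNA from uninduced calli, with no-reverse-transcriptase and wild-type controls. An amplicon spanning the upstream terminator and inducible promoter would help identify read-through.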